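When does a low reading not mean a low amount? Consider dye tests for surfactants in seawater. Positively charged surfactants can become undetectable in an extract rich in negatively charged ones, probably because the two pair up and exclude the dye. Analysts therefore keep their extracts separate.

Or consider the enzyme mix that opens hairpin adapters during DNA sequencing preparation. It performs well in clean test mixtures but poorly in a completed reaction from the previous step, probably owing to some unknown carryover. Both methods falter because the real sample contains more than its target.

Now try this exercise.

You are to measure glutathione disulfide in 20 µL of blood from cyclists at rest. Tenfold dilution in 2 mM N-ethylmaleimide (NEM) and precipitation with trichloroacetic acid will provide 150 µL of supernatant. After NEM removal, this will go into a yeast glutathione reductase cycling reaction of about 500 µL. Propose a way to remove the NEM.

To solve it, note that extract makes up about 30% of the reaction, so any interfering residue will hardly be diluted. The reductase is as exposed as the hairpin-cutting enzyme, and dissolved extraction solvent probably does the masking. Against plain standards, the cyclists' values would come out too low. Here there are no extracts to keep apart, so the remedy is to select what touches the sample.

The ranking of solvents has to be learned. Dichloromethane costs about half the rate, chloroform somewhat more and ethyl acetate most of it, while 1-octanol preserves about 95%. Shake the supernatant with 750 µL of octanol for two minutes, spin for 30 seconds at 10,000 × g, and discard the upper layer. Do this three times, leaving about 16 µM NEM. Neutralize without evaporating, and read against identically processed standards.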